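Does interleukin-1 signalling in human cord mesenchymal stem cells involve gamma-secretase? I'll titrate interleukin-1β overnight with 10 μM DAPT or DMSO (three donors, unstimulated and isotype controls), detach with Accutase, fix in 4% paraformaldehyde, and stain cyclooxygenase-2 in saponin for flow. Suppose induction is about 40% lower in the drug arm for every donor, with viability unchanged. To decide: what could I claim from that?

Let's start with what we measure: cyclooxygenase-2 protein per cell after a night of interleukin-1β. It sits on intracellular membranes, so Accutase cannot strip it, and fixation followed by saponin gives the antibody access. Both arms get the same handling, while the unstimulated controls and unchanged viability make a baseline shift or toxicity an unlikely explanation.

Could DAPT be acting on something else? We would need a second target inhibited strongly enough to remove 40% of the response without harming the cells. DAPT is a fairly selective gamma-secretase inhibitor, and 10 μM is a conventional concentration for full inhibition in culture. An off-target effect is possible, but gamma-secretase is much the likelier explanation.

Next, where does the protease act? It has many substrates, including Notch, and overnight is long enough for indirect effects on receptor abundance or cyclooxygenase-2 turnover. That limits how precisely we can describe the mechanism, but it still counts as involvement in the response.

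So we can claim that DAPT reduces interleukin-1β-induced cyclooxygenase-2 by about 40% in cells from all three donors, supporting a contribution of gamma-secretase activity to this response. The titration will tell us whether sensitivity, the maximum response or both are reduced. We have not identified the substrate or shown that the protease acts directly in the receptor pathway. A structurally unrelated inhibitor or nicastrin knockdown would strengthen the attribution, and early IκBα degradation or p38 phosphorylation would help locate the step, but the modest claim stands on these data.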